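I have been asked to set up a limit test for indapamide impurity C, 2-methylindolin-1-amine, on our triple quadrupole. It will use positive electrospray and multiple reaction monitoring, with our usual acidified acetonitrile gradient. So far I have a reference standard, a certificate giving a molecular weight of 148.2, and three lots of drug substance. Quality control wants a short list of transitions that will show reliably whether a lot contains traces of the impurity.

The precursor is the decision that matters most. If I type in 149.1 and let the software optimise, it may polish a minor ion. This amine easily sheds two hydrogens, and the first quadrupole would discard that signal without leaving any record of it.

My candidates are therefore [M+H]⁺ at 149.1073 and, 2.01565 lower, [M+H−2H]⁺ at 147.0917. I will provisionally make 147.1 the main precursor and 149.1 the supporting one. A window of ±0.003 Da is beyond this instrument, so each gets its own channel at unit resolution.

I cannot assume that the lower ion dominates on every source, because the evidence for it is slim. I will first inject fresh standard in full scan with minimal fragmentation, then collect product spectra from both precursors. The transition with the best reproducible signal-to-noise ratio in spiked drug substance wins. I must not make the weak precursor compulsory near the detection limit, or true positives will fail confirmation.

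Next comes identity. Protonated 2-methylindol-1-amine, the oxidation product, has the same formula as my 147 ion and may well fragment alike. I will order that standard too and make sure the gradient separates them. Matching 147 and 149 profiles at the impurity's retention time would point to oxidation after the column. A 147 peak at another time would point to a different substance in the vial.

Since the extent of oxidation may wander, I will track response and ion ratio at several concentrations, in solvent and matrix, and from the start of a sequence to its end.

Finally, if an aged lot shows no amine, I will scan for further oxidation products, including 145.1, and look for 4-chloro-3-sulfamoylbenzoic acid at 234.0 in negative mode. I would compare those with any loss of indapamide, measured at its normal [M+H]⁺, before saying that no hydrolysis had occurred.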